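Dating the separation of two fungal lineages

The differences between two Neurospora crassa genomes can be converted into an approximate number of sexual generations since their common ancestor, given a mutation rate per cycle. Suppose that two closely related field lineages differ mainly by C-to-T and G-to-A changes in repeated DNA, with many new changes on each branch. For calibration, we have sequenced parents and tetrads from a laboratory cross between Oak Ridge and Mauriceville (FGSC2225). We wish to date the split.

Calibrate each parental genome separately. Mauriceville largely lacks repeat-induced point mutation (RIP), even beside a proficient mate, and gains a handful of mutations per cycle where proficient genomes gain roughly a hundred or more. Averaging the parents would halve the rate and double the age of these RIP-active lineages.

Assign new mutations to parents by flanking polymorphisms, and divide each detection-corrected count by the number of asci. Keep only a parent showing abundant, clustered transitions in repeats. Generations then approximately equal differences divided by twice that rate. Because proficient strains vary widely, confirm the calibration with additional crosses.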